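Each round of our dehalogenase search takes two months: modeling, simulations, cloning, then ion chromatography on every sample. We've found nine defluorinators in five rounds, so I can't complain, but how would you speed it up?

I'd start by replacing most of the ion chromatography with a colorimetric plate screen. Lanthanum alizarin complexone detects fluoride in the tens of micromolar and lets you read 96 reactions in about an hour. Make standards in your reaction matrix, avoid phosphate and EDTA, and keep chromatography for confirming hits.

Then I'd make these changes:

1. Reserve simulations for explaining interesting enzymes. In L-2-haloacid dehalogenases, neither pocket compactness nor phylogeny reliably identifies defluorinators, and distant residues, including the C-terminus, can matter. If that's your family, rank candidates with a random forest trained on aligned, full-length sequences of your own and published positives and negatives. It may not generalize, so hold out whole sequence clusters and check that it beats predicting from the nearest assayed homolog.
2. Order genes already cloned into your expression vector, which usually takes two to three weeks. If that's too expensive, assemble synthetic fragments by Golden Gate in plates.
3. Screen lysates from 1 mL deep-well cultures with 5 to 10 mM substrate, sampling at one hour and overnight. Include empty vector and a known defluorinator, and check soluble expression before writing off negatives.
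4. Overlap rounds, choosing the next batch while genes are being made. I'd devote about two thirds to diverse high scorers or close homologs of your nine hits, whichever predicts better, and the rest to unexplored branches.

Three to four weeks per round is a reasonable target. Before switching, run your nine positives and some known negatives through the new screen. If it misses the weakest, add a plate-format nickel purification to concentrate the enzyme and remove interference.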